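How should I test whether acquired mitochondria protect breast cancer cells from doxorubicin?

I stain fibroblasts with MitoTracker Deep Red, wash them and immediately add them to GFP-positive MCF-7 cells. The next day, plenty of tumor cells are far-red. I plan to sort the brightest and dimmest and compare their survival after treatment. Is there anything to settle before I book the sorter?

**Best answer:** Change your staining day first. Washed fibroblasts go on releasing MitoTracker, so your brightest tumor cells may simply have absorbed the most dye.

Stain a day early, rinse with PBS, give five medium washes, and keep the attached fibroblasts in fresh medium for about 24 hours, or at least overnight. Wash twice more after harvesting, then mix.

That interval has only limited validation. Before sorting, let rested donors condition medium for your assay's duration, filter it, and check that it leaves tumor cells negative on your sorter.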